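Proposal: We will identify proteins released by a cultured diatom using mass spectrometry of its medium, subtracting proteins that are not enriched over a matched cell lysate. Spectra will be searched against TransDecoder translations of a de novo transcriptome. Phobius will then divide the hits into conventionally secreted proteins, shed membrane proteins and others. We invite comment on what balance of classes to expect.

Review: Leakage from broken cells is the standard objection, and the lysate comparison addresses it.

The classes, though, are distinguished by what lies at the very front of sequences whose fronts are computational guesses. If a guess includes too much, an intact terminal signal looks like an interior segment.

In invertebrate data, TransDecoder sometimes begins before the real start codon, and Phobius consequently calls signal peptides transmembrane helices. I suspect the same here, which would inflate the shed class at the expense of conventional secretion, by an amount that I can't predict.

To find out, take hits with no signal peptide and a helix beginning in approximately the first 70 residues, an untested threshold. Trim to the closest methionine preceding the helix and repeat Phobius. Your spectra offer a useful safeguard, since peptides from a removed segment would argue against that trim. Reassign and flag hits that gain a signal peptide without such contradiction, and only then tally the classes.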